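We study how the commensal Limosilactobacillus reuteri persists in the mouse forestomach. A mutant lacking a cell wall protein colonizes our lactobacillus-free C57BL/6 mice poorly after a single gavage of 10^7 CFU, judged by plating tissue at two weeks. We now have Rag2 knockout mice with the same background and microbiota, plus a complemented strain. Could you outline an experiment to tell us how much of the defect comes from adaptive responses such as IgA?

Begin by finding an informative dose in the Rag2 knockouts. Your usual gavage could allow a weak colonizer to draw level in these animals, making an attachment problem look like an immune effect. Support for this masking is narrow and comes from a different organism, so let your own pilot set the doses.

1. Give small groups of knockouts the parent or mutant at 10^7, 10^6 and 10^5 CFU, and plate tissue at two weeks. Extend downward if both still colonize fully. This step matters most, since a single tenfold change can reverse the interpretation.

2. Select a dose where the parent establishes reliably, with counts well above your plating limit, and the strains differ. If there is none, report the range covered.

3. Confirm in about ten fresh mice per group, including the complemented strain. Publish all doses, whatever they showed.

4. Run both mouse genotypes at identical doses. For each, calculate gap = mean log10 parent CFU − mean log10 mutant CFU. The normal-host gap minus the knockout-host gap estimates the adaptive contribution at that dose. Test it as the strain-by-host interaction. Hosts given different doses cannot supply this estimate, and an undetectable mutant makes its gap a lower bound.

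5. Plate forestomachs from normal mice at about three days, before adaptive responses develop, and measure specific antibodies later. Absent antibodies can suggest failure to establish, provided the parent reliably induces them, which a commensal may not.

A defect that remains in the knockouts means the protein contributes something else, such as adhesion or tolerance of innate defenses, although it could also counter adaptive responses. Favor immune dependence if the strains stay equivalent near the lowest dose at which the parent colonizes and the normal-host defect emerges with adaptive responses. Even then, these mice cannot single out IgA, because they lack both B and T cells.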